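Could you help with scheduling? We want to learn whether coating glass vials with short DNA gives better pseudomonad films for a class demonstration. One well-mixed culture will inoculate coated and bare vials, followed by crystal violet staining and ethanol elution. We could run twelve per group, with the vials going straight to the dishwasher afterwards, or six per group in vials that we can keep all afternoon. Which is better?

Unequal inocula would be the usual concern, but your shared culture removes it.

What matters is that something is discarded before you judge the whole sample. If the discarded share varies by group, more replicates only sharpen a biased answer. Flat-mounted retinas show this: dissection removes varying amounts of their cell-poor rim, so even flawless counting gives distorted densities.

Your lost rim would be the stain entering the dishwasher. Short DNA in the medium can increase what stays behind. I only suspect that a coating does so, but it could make the better films look ordinary.

Take the six per group. Ethanol may release different shares of dye from the two sets, leaving their readings deceptively alike. After reading it, drain every vial, add the same volume of 10% acetic acid, wait an hour and read at 570 nm against acid. Treat uninoculated coated and bare vials identically as blanks, and compare both fractions before deciding on the coating.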